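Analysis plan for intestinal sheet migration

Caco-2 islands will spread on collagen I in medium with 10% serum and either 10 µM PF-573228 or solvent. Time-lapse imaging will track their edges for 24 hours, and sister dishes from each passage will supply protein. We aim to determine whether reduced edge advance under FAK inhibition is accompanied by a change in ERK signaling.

The primary signaling outcome will be (phospho-ERK/total ERK in treated dishes) divided by the same ratio in concurrent solvent dishes, tested two-sided at hours 1 and 24. Although the linear pathway implies suppression, we anticipate an early increase reaching roughly double by the endpoint, alongside slower edges. Lower FAK-pY397 will confirm drug action, and high ERK readings will not justify excluding a run. Because published responses are inconsistent, with decreases or no effect in other cells, our first passages will check the direction at both times.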